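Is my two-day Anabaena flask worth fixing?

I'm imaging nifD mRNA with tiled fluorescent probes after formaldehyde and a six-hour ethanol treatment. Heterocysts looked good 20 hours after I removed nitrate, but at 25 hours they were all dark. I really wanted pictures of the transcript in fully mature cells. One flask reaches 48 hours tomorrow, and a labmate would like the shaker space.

Fix it. Heterocysts can go dark around one day and label again around two, probably because their new envelope becomes leakier with age. That timing is thinly established, so try intermediate harvests next time.

Don't dismiss tomorrow's positives as fresh proheterocysts. Identify mature cells by thick envelopes in brightfield plus weak pigment fluorescence, then count how many outshine equivalent unprobed cells. They may be just an aging subset. Before concluding that nifD switched off at 25 hours, check entry with a ribosomal RNA probe and measure the transcript independently.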